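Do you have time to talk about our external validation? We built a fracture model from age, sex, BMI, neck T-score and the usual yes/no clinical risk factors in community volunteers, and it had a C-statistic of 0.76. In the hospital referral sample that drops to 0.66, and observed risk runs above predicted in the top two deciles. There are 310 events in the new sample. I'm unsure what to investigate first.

I would look at case mix first. Referred patients are often more uniformly old and osteopenic, which lowers the C-statistic, and they carry risks that yes/no predictors miss, which would explain the underprediction. With 310 events, the interval around 0.66 is roughly 0.03 either side, so chance is an unlikely explanation.

1. Compare the spread of the linear predictor in the two samples. Then simulate outcomes from your model in the hospital sample and calculate the C-statistic you would expect if it were correct. A value near 0.66 means narrower case mix explains the drop, while one near 0.76 points to predictor effects or data that differ.

2. Look for severity hidden in the binary variables. Review the top two deciles for recent, multiple or vertebral fractures, high steroid doses and falls. Include fractures over two years old, since multiple or clinical vertebral fractures can still carry more risk than a yes/no term and T-score capture. The size of any excess will depend on your model, so compare observed with predicted risk in each of those groups. Add these variables, along with referral reason, to a model with your linear predictor as an offset, and see whether they absorb the excess.

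3. Check that measurements and outcomes match, including the T-score reference, missing values coded as no, and the prediction horizon. Follow-up visits for old fractures and incidental vertebral findings can inflate hospital events. Treat death as a competing risk, since Kaplan-Meier overstates risk most in frail patients.

4. Check treatment after baseline. It can weaken discrimination, although it would usually push observed risk below predicted at the top.

5. Bootstrap the development model if 0.76 was uncorrected. Overfitting may explain some of the drop, but typically causes overprediction at the top, the opposite of your pattern.

Alongside the first check, estimate calibration-in-the-large and the slope, and plot a smooth calibration curve. Report the unchanged model's performance first. If the data are sound, update the baseline risk, then the slope if needed. That will not improve the C-statistic, which needs better predictors or refitting, with shrinkage and fresh validation. A decision curve will show whether the miscalibration matters, as those top patients may already exceed your treatment threshold.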